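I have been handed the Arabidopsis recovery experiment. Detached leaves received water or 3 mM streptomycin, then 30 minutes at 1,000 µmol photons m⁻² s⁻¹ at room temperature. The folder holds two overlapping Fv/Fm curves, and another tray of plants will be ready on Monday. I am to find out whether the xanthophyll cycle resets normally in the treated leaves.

My first impulse is to say yes, since the epoxidase is nuclear-encoded and photoinhibition looks equal. But neither fact measures epoxidation. Streptomycin can slow it without changing Fv/Fm, perhaps because the enzyme responds to stalled photosystem II repair. I need pigments from both groups.

I will infiltrate dark-adapted leaves for an hour, repeat the exposure, and allow four hours at 10–20 µmol photons m⁻² s⁻¹, because the enzyme needs light for full activity. I will sample before and after exposure and throughout recovery. Each leaf gets five minutes of darkness and an Fv/Fm reading before I freeze it for HPLC.

My readout is 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin. Equal peaks followed by a lagging decline would point to slower epoxidation. The gap may be only ten percentage points, and the evidence for it is slim, so pilot variance will set my replication.

Before trusting a negative result, I will check uptake by confirming that the drug prevents Fv/Fm recovery after severe stress.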